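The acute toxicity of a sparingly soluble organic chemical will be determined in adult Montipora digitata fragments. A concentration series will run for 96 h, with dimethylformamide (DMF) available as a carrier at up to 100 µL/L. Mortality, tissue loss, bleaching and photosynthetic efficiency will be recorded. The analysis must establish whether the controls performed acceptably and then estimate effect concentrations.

Control assessment will include mesenterial filament ejection. DMF induces it in at least one genotype of this coral, with onset likely inside the permitted range. The planned endpoints would miss this, as they remain detectably unchanged by nothing less than fifteenfold the limit over 96 h.

Carrier-free dosing will be used if feasible. Failing that, DMF will be minimised and equalised, and six fragments per group will be examined by stereomicroscope at 96 h. If solvent controls show clearly more ejection than seawater controls, we will report a solvent response and retest without DMF or at about 6 µL/L or less.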